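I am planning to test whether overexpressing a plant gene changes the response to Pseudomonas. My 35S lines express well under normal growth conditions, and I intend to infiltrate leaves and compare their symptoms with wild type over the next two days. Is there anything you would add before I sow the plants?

Measure expression in the infiltrated leaves every time you score symptoms. Assay transcript and protein, native and transgenic together, against references proven stable during infection. Divide the infected transgenic level by infected wild type for overexpression, and by time-matched mock transgenic for retention. Healthy leaves can mislead because 35S output may decline, persist or increase within a day, while native gene induction can abolish your transcript advantage. Results vary among labs and nobody knows why, so check your own lines and claim overexpression only where and when you confirm it.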